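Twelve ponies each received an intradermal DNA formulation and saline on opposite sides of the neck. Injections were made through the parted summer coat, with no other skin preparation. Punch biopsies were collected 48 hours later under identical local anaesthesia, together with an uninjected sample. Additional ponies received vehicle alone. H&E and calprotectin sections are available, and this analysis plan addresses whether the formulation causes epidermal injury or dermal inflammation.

Control sites in horses can carry microscopic ulcers when the skin has been shaved and scrubbed in the preceding days, and these can mask a treatment effect. Here the coat was simply parted, so that source of injury is absent. Saline sites will serve as the ordinary reference in a standard paired analysis.

A pathologist unaware of treatment will assign scores to the epidermis, papillary dermis and reticular dermis. Treated and saline scores will be compared within ponies using a sign test. For each dermal layer, we will average calprotectin-positive cells in five random fields, excluding epithelial structures, and report the mean paired difference with its confidence interval.

Uninjected samples will show what the injection itself contributes, while vehicle-only ponies will provide a check on systemic effects.

Excess ulceration or inflammation at treated sites will be attributed to the formulation. If the epidermis is intact at both sites, we will report that as support for epidermal tolerance at this dose and time, within the precision that twelve animals allow.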